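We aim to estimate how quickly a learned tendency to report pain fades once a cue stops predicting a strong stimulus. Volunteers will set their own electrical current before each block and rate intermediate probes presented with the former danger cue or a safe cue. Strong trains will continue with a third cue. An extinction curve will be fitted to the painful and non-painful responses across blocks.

We will fit the within-person difference between cues, because calibration bias could make raw pain rates mimic failed extinction. Self-chosen currents can hurt on most imposed probes, despite a subthreshold target and a reduction from five pulses to three. Resetting does not cure this, and ratings may increase alongside currents that suggest habituation, so both will be plotted by block.

Because the bias is poorly quantified, we will first pilot the complete schedule, lowering the target or pulse count until about half of early probes hurt, while confirming that strong trains remain painful.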